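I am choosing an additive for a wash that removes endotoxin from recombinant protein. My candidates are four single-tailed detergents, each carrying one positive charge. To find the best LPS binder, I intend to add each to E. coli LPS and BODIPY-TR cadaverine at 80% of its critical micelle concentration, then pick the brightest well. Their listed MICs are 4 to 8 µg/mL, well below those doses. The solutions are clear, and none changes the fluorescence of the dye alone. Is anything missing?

Titrate with LPS present to find where the signal peaks before you choose a comparison dose. Take one or two detergents from an eighth of the MIC to four times the MIC. Much of the dye may be released by a quarter of the MIC, yet brightness can diminish from about twice the MIC. Your single dose could therefore favour the wrong additive.

The downturn can start at around half the critical micelle concentration, probably because detergent–LPS micelles collect the dye and it quenches itself. Such micelles need not cloud the solution, and they cannot form in your dye-only check. Evidence for the mechanism and the thresholds is limited, so let your titration set the range.

Under the same conditions, test all four candidates, starting with 1, 2, 4 and 8 µg/mL for an MIC of 8, and half those amounts for an MIC of 4. Calculate 100 × (sample − baseline)/(reference − baseline), using LPS plus dye as the baseline and adding 60 µg/mL colistin for the reference. Choose at a matched molar concentration where all curves still rise, and record falling readings without fitting them.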